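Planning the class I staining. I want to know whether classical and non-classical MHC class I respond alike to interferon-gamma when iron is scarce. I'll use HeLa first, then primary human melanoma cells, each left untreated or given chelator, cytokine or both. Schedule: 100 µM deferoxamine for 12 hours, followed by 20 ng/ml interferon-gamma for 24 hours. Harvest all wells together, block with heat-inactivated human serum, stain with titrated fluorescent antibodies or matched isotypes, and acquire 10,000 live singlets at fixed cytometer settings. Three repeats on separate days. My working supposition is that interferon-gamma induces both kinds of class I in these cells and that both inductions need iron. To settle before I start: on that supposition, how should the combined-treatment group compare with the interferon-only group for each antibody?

Interferon-gamma raises surface class I by inducing heavy chains, beta-2-microglobulin and the peptide-loading machinery. Twenty-four hours at 20 ng/ml is ordinarily enough to see this, and 12 hours of 100 µM deferoxamine should deplete the labile iron pool beforehand. The chelator should remain present during cytokine treatment so that serum iron does not replenish the cells.

One concern is that 36 hours of chelation could lower surface proteins or staining generally, imitating a specific effect. Deferoxamine does slow proliferation and can kill some cells, but arrested cells generally continue making membrane proteins, and dead cells are gated out. To explain a substantial loss of induction, a general decline would have to be large, and it should then also appear in the chelator-only wells. Those wells provide the appropriate baseline, while the isotypes reveal changes in background. A modest shift is plausible, but is unlikely to obscure the comparison. Claiming that iron affects class I alone would require an unrelated surface marker, but the present question does not depend on that.

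A second consideration is that the two readouts are partly linked. HLA-E needs leader peptides from other class I molecules, and a pan-class I antibody also recognises non-classical molecules. The latter are usually a small fraction of the total, so they should barely affect the classical reading. The peptide dependence would favour a parallel response, limiting conclusions about independent regulation without changing the predicted direction.

On the stated supposition, the combined-treatment group should show lower background-corrected median fluorescence than the interferon-only group with both the classical and the non-classical antibody, in HeLa and in melanoma cells. Complete iron dependence would leave each near its chelator-only level, and partial dependence would give an intermediate value. The reductions need not be equal, so for each antibody the induction from chelator-only to combined treatment should be compared with that from untreated to interferon-only.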